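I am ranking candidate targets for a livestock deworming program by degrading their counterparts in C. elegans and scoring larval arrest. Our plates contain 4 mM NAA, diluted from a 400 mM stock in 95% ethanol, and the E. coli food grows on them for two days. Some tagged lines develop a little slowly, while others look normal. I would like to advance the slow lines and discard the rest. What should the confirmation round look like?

Retest every line on both IAA and K-NAA, the water-soluble potassium salt of NAA, before advancing or discarding anything. Depleting the same protein can arrest larvae on one auxin and let them develop on the other. This is unexplained, and neither compound is the better choice for every target.

Your slow lines also need a second look because they may be short of food. At 4 mM, lawns tend to fare worse with either NAA or IAA from ethanol than with aqueous K-NAA. Support for this is only qualitative, so check equally inoculated plain, solvent and auxin plates before the larvae go on. Where growth is uneven, use a fixed ration of concentrated bacteria.

Begin at 1 mM, which takes 4 mL of 250 mM K-NAA per liter, and escalate only where depletion is poor. Compare K-NAA with unsupplemented agar. An IAA stock made like your present one needs ethanol controls of about 0.24% at 1 mM and 0.95% at 4 mM. Run untagged worms in each condition, and rank candidates by defects that depend on the tag.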